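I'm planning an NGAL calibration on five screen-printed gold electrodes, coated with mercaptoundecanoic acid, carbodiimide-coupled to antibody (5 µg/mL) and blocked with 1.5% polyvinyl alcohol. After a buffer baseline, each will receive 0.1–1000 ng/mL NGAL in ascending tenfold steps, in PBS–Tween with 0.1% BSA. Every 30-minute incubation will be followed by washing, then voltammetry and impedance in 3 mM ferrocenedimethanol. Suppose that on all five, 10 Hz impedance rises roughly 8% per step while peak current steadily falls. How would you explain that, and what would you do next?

Let's follow the NGAL from the tube to the signal. The BSA and Tween should limit losses to plastic, some NGAL binds antibody, and washing removes the rest. We then measure how readily ferrocenedimethanol reaches and reacts at the gold. Bound NGAL could hinder that, raising impedance and lowering current, but so could anything else that changes the film. The two readouts therefore do not independently establish binding.

What else arrives at each step? We supply 1 mg/mL BSA, a thousand times the highest NGAL concentration and ten million times the lowest, along with detergent. We also add another half hour of soaking, a wash and an electrochemical scan. Adsorption and rearrangement of the thiol and polyvinyl alcohol layers can accumulate throughout. Because concentration always rises with time, steady drift will look like a logarithmic calibration, and all five electrodes will reproduce it.

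How much drift would we need? Only 8% per cycle, or roughly 47% over five, which is quite plausible for a freshly coated printed electrode. Meanwhile, a single antibody affinity gives most of its occupancy change over about two decades. Heterogeneous sites can broaden that, but equal increments across four decades, beginning at roughly 4 pM, fit repeated handling at least as comfortably. One initial baseline cannot separate them.

Our leading explanation is therefore cumulative drift or fouling, with any NGAL contribution still unknown, and we should not yet calculate a detection limit. Next we run matched electrodes through five identical cycles of NGAL-free diluent, alongside electrodes carrying an irrelevant antibody that receive the full series. If they climb similarly, our curve is an artefact. We then condition in diluent until successive readings stabilise and test one concentration per fresh electrode at matched times. Only a concentration-dependent excess over those controls counts as NGAL response.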